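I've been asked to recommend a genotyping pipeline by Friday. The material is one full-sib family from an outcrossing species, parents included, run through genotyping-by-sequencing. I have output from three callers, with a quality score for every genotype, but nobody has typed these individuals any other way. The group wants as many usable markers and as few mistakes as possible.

My first thought is to demand quality 99 and score the segregating markers common to all three. But a biased caller can be confidently wrong, and false heterozygotes mainly turn invariant positions into apparent rare SNPs. Taking the overlap would discard my evidence.

So I need each output whole. After clearing out bad or unrelated samples, repeats, fixed alternative sites and sites under 80% called, I'll let the family reveal each cross type, since either parent could be miscalled.

Where fewer than 20% are heterozygous, I'll assume AA×AA and treat every minor-allele carrier as a mistake. This is where the callers could really separate. Above 80%, I'll assume AA×aa and count homozygous progeny and heterozygous parents, remembering that overcalling flatters a caller there. In between, minor allele frequency up to 0.37 means AA×Aa, where I count minor homozygotes and inconsistent parents. Anything higher means Aa×Aa, where I count homozygous parents.

Across quality cutoffs, I'll plot monomorphic and middle-class errors separately against middle-class calls, then choose at equal yield. My report must admit that false heterozygotes in progeny at mappable sites remain invisible.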